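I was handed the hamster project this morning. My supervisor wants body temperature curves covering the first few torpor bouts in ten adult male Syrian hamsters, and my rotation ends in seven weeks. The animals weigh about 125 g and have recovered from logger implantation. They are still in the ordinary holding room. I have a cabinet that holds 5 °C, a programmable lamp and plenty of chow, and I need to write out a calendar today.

The natural first move is to chill them, shorten the days and feed generously, but I would then wait about three months. Scarcity is what hurries these animals into hibernation. I will allow three weeks at 5 °C with eight-hour days, which lasting cycles seem to require, and hold weights at 115–135 g. Then I will remove hoards and drop the daily food through 10 g and 5 g to a steady 3 g, expecting torpor ten days later. Because failed rewarming kills, I first need specific approval, rescue limits and daily breathing checks.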